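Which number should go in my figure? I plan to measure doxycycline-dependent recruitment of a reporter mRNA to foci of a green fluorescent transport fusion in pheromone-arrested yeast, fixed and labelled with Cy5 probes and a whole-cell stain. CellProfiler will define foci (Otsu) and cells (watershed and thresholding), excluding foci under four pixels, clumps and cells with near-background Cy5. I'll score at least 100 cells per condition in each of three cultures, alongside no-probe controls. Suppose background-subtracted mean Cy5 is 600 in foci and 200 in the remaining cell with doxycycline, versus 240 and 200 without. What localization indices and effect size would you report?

Dividing focal Cy5 by the signal in the remaining cell gives 600/200 with doxycycline and 240/200 without. Imperfect outlines could shift these values, but the foci are defined from the green protein with the same rules in both conditions. Small boundary errors would mostly blend focal and surrounding signal, softening the enrichment, and would not plausibly create a gap this large.

Calculate the index per cell, average within each culture, and plot the three culture means, using those for your error estimate. Report localization indices of **3.0 with doxycycline and 1.2 without**, where 1 means no enrichment, and an effect size of **2.5-fold**.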